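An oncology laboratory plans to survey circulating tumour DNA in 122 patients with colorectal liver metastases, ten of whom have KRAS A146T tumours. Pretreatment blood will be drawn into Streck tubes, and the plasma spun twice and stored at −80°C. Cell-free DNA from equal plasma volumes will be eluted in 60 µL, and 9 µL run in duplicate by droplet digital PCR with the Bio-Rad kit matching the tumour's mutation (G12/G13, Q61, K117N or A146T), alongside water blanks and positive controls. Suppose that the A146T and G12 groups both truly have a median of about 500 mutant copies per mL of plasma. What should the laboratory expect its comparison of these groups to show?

Droplet digital PCR divides a sample among thousands of droplets, amplifies to endpoint and calculates concentration from the fraction that turn positive. It needs no standard curve, and modest differences in assay efficiency change droplet brightness much more than droplet counts.

Could the separate A146T kit still read high? It would need to generate many false positive droplets or detect fragmented DNA much better than the G12/G13 kit. At 500 copies per mL, each 9 µL aliquot holds roughly 75 mutant copies for every millilitre of plasma extracted, before losses, whereas background is typically a few droplets at most. Both kits use short amplicons, so differences in fragment detection should be small beside the variation among patients, which commonly spans orders of magnitude.

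The laboratory should expect similar levels in the two groups, with widely overlapping values and most likely no significant difference. The median of only ten A146T patients may fall well above or below 500 by chance, but the kits should not create an appreciable gap.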